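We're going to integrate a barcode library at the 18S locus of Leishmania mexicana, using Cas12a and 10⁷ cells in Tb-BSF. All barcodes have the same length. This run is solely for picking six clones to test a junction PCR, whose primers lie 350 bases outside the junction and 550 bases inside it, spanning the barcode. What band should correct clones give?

Best answer: Putting a complex library through an everyday transfection raises the question of lost diversity. That matters when the answer depends on how many independent integrants you capture. For a full screen, you would combine Cas12a with the Lonza Basic Parasite Nucleofector kit and 10⁸ cells per cuvette, because Tb-BSF is about 20-fold less efficient.

Your pool may indeed lack many barcodes, but that cannot change the length of this product. Every correct integrant has the same primer spacing, whichever barcode it carries and however rarely integration occurs. You should also get several thousand transfectants from which to pick your six. Go ahead in Tb-BSF, and expect a band of about 900 base pairs from each correctly integrated clone.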